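Dear colleague,

Virologists understandably expect that supplying reporter cells with extra replication machinery will just make measurement easier. Yet it can erase the visible inhibition by a defective viral genome, probably by relieving competition for that machinery. A well-supplied assay can become indifferent to the very thing being tested, which brings me to your proposal.

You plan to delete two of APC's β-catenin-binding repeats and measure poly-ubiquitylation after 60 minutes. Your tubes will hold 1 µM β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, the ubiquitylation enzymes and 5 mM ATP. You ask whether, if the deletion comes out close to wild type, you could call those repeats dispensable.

Your reaction is well supplied too, with AXIN1's kinases standing in for the replication machinery. They drive so much ubiquitylation that even a tube without APC comes fairly close to wild type. You could thus dismiss repeats that matter considerably.

Please include that no-APC tube, and partially inhibit GSK3 across the whole comparison. Try 5 µM CHIR-99021, added before ATP, and stop at 30 minutes. Don't mistake this for a negative control, because at your ATP level it stretches APC's effect to about sixfold. If you confirm that window and the deletion still matches wild type in three independent experiments, report that you detected no defect in this purified system.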